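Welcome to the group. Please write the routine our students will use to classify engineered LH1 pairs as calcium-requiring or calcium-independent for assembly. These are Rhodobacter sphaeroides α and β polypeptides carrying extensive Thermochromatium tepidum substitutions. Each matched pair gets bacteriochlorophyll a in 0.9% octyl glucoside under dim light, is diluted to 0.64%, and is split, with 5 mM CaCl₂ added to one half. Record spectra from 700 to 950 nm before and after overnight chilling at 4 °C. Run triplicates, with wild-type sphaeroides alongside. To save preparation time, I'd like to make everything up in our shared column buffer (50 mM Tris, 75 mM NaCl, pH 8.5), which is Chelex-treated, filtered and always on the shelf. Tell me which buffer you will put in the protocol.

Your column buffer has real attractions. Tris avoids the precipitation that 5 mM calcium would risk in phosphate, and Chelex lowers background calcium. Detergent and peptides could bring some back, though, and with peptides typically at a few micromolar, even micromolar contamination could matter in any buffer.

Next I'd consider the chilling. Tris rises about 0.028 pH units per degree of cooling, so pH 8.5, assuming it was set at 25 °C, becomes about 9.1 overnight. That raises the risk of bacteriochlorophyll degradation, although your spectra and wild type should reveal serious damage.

That leaves the 75 mM NaCl, which has no stated job in this assay. It supplies over four fifths of the buffer's roughly 0.09 M ionic strength, and five times what the test calcium adds. We are asking how an ion affects association, so a background that large could move the result, although nothing in your description says whether it would help or hinder.

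What settles it is an empirical property of these polypeptides that I couldn't have calculated. Fragile engineered pairs can lose all detectable calcium-free assembly at only about 0.06 M, despite assembling near 0.02 M. Your buffer could therefore make a helpful ion look indispensable, with agreeing triplicates and a normal wild type. How widely this holds across constructs is uncertain, but low salt costs only one bottle.

I'll specify 50 mM Tris, pH 8.5, with no NaCl, weighed as 435 mg base and 221 mg hydrochloride per 100 mL of ultrapure water in plastic. I'll keep that pH because lowering it charges more Tris and adds chloride. Students should run one engineered pair at 0, 25 and 75 mM NaCl to see its tolerance. To exclude stray calcium, they should confirm independent calls with 0.1 mM EDTA, which adds under 0.001 M to the ionic strength.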